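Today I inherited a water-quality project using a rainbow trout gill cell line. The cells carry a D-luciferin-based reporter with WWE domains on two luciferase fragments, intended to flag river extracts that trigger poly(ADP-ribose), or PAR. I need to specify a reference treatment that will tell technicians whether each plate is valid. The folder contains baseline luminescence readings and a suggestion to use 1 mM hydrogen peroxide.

A millimolar reference could fail every good plate. In human osteosarcoma cells, these reporters gain signal over about 12.5–50 µM peroxide in half an hour, and heavier dosing suppresses the glow. I can't assume trout cells share that window, or respond to peroxide at all.

My pilot will cover roughly 3–200 µM in twofold increments, plus vehicle, with eight wells apiece seeded the previous day at 15,000 cells. Exposure lasts 30 minutes, followed by four minutes in fresh medium with 150 µg/mL D-luciferin before reading. The reference will be a concentration below the peak, where signal is still increasing. My fallback is methyl methanesulfonate at a few hundred micromolar.

River extracts could disturb luciferase too, so I'll request matched cells bearing the binding-defective R163A WWE on the N-terminal fragment. Each line gets its own ratio of treated mean to vehicle mean. A plate passes when the reference lifts the sensor alone, and extracts that lower both ratios are marked as interfering. During setup, I'll also confirm that inhibiting PARP cuts the response and inhibiting the degrading enzyme PARG boosts it.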